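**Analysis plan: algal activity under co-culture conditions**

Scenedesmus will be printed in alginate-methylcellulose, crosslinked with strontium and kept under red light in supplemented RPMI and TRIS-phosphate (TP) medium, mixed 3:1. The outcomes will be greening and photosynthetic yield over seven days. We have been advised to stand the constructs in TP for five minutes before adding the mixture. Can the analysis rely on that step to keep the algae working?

**Expected response.** Yes. Without that step, normal-looking constructs fail to grow and have no detectable yield by day four. The soak prevents this, although nobody yet knows why. The protection is established for one Scenedesmus strain with the ink, crosslinker, light and medium specified here.

**Required handling.** After ten minutes in 70 mM SrCl₂, we will remove the bath, immediately cover the constructs with TP for five minutes, and then change to the mixture. The TP will contain 0.75 g/L sodium nitrate instead of ammonium chloride. Soak times will be logged, since half a minute leaves only around a fifth of normal yield.

**Interpretation.** The main readings will fall on days four and seven. Soaked algae cultured alone remain viable for at least a week, but can need four to seven days to reach normal yield. Low earlier values will therefore not be grounds for exclusion.

**Decision.** All constructs entering the mixture will receive the full soak, and final performance will be judged on day seven.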